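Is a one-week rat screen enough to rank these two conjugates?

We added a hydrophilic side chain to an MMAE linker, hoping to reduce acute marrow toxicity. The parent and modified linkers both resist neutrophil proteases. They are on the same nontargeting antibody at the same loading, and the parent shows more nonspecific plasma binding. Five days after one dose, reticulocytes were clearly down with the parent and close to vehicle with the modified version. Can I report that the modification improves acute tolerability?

Marrow suppression in the first week after an MMAE conjugate appears mainly to track hydrophobicity and nonspecific uptake. That is the property you changed, so your screen suits the question.

A short study can mislead when the linkers differ in susceptibility to neutrophil proteases. That injury seems to be cumulative, and testing for it takes four weekly doses with readings on days 22 to 29. Both of your linkers resist those enzymes, so there is no such difference waiting to emerge.

Go ahead with the ordinary analysis. Compare absolute reticulocyte and neutrophil counts between the conjugates and against concurrent vehicle, showing individual animals and a confidence interval for each difference. Check antibody exposure too, since hydrophobicity can alter clearance, and present the plasma binding alongside the counts.

You can then report less acute reticulocyte suppression with the modified linker at the dose tested. Describe this as consistent with reduced nonspecific uptake, since that explanation rests on correlation. You don't need a longer experiment for this claim.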